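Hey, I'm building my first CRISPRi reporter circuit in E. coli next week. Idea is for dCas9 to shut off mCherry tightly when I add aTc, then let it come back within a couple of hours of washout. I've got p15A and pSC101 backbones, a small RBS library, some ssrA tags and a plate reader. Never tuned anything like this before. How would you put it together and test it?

Put aTc-inducible dCas9 with tetR on pSC101, and constitutive mCherry and sgRNA on p15A. Your main challenges will be leaky dCas9 and slow recovery, so try three or four weak to medium RBSs on dCas9. Test two guides that pair with the nontemplate strand early in mCherry, plus a nontargeting control.

Give mCherry a moderate ssrA tag such as AAV, otherwise existing protein only halves with each division. Recovery depends largely on diluting out dCas9, so two hours is ambitious and needs fast growth and the lowest dose that represses well.

Grow triplicates at 37°C in a rich defined medium with 0, 1, 3, 10, 30 and 100 ng/ml aTc, reading OD600 and fluorescence every 10 minutes. Include nonfluorescent cells for background, and protect aTc from light. After three to four hours, wash twice, dilute into warm medium and follow for another four, keeping cells exponential. The slope of fluorescence divided by OD reveals restarting expression before levels recover, although mCherry maturation adds a lag.

Pick the variant that matches the nontargeting control without aTc, represses at least tenfold with it and grows normally. If uninduced cells are dim, weaken the RBS. If recovery drags, lower the aTc first, then try an ssrA tag on dCas9, with a stronger RBS if repression suffers.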